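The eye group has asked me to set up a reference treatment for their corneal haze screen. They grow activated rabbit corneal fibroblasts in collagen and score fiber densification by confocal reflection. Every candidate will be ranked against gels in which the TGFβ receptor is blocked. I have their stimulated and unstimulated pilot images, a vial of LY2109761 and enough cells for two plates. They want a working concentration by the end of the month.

Most people would start at 20 µM, see that SMAD is off and the cells are alive, and move on. That could leave me with a reference that promotes densification. In dermal fibroblasts, this compound is suppressive at about 2 µM, but ten times more triggers remodeling through MEK–ERK, even in the absence of TGFβ. Weak candidates would look good beside it, and we might decide that corneal cells stay active without the receptor.

So I will let the fibers choose the dose. Each plate gets vehicle and five threefold steps down from 20 µM, all at 0.2% DMSO. Half the wells receive TGFβ after 90 minutes. The others tell me whether the inhibitor alone raises reflection above baseline.

At 72 hours, I will compute (stimulated − treated)/(stimulated − vehicle) for each concentration with TGFβ and look for a decline at the top. I want the smallest dose that stops densification and SMAD signaling while leaving survival intact and ERK phosphorylation unraised.

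I can't borrow a cutoff from one human culture system, even 10 µM. I'll confirm the window with fresh rabbit cells.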